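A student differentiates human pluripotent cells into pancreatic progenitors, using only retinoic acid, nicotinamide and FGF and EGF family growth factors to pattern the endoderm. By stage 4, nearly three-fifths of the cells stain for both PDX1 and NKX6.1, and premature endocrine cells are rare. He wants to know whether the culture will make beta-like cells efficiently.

**Do these results predict success?**

No. With BMP signaling uninhibited, double-positive cells can harbor an intestinal program and induce very poorly, even when premature endocrine cells are rare.

**What should he measure?**

He should add CDX2 to the same stain and find the fraction of PDX1+/NKX6.1+ cells expressing it. A large fraction calls for trying Noggin at 50 ng/mL over stages 2–4.

**Would a small fraction settle the matter?**

No. Short, early LDN193189 treatment also suppresses CDX2, without sustained Noggin's endocrine benefit. He must induce the cells and count C-peptide+/NKX6.1+ output.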